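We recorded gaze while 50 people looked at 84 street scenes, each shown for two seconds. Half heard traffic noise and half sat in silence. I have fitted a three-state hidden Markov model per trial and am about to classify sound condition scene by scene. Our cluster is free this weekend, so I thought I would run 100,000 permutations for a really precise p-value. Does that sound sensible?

Your parameters arise from an optimizer that takes a few fixations and improves a random initial guess until it stalls. Another guess can end elsewhere, sometimes shifting the average across scenes into or out of significance. Extra permutations would only sharpen the p-value for the fits you happened to get.

Spend the weekend on refitting instead. Fix ten or more seeds now, and regenerate all the models under each, ordering the three states the same way. Give each scene's classifier only the first principal component, with pooled scaling, component extraction and training confined to the training folds. About 2,000 shuffles of sound condition among people will do for each seed, provided each repeats the cross-validation.

Check that those shuffles score around 50%, and hunt for leaked information if they score much more. Then present all seeds side by side, with mean and median accuracy, shuffled baseline and p-value. Should only some pass your threshold, say that the result is fragile. Also examine whether noise altered fixation counts or durations.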